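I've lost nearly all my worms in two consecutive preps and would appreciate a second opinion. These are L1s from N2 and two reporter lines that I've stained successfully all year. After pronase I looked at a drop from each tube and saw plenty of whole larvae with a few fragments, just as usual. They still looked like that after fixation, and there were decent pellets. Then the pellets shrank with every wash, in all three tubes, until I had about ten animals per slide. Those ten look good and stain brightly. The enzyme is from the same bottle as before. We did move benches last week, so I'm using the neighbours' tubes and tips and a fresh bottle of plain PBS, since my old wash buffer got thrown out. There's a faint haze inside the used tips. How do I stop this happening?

Your larvae are almost certainly sticking to the plastic, and the haze in the tips is probably them. Your old wash buffer likely contained detergent, and fixed L1s are very sticky in plain PBS, particularly if the new plastic binds more. The normal digest and bright survivors argue against an enzyme problem.

Put a used tip under the dissecting scope to confirm it, then make these changes:

- Add 0.1% Tween 20 or Triton X-100 to every wash after fixation, or whatever your old recipe specified.
- Go back to your usual tubes and tips, or use low-binding ones, and rinse each tip in detergent buffer before it touches worms.
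- Keep the larvae in one tube and resuspend by flicking.
- Spin at about 1,000 to 2,000 g for 2 minutes and leave 30 to 50 µL over the pellet.

If the tips and tube walls turn out to be clear, look for larvae in a saved supernatant. Finding them there means you need a longer spin or gentler aspiration, and it's worth checking that a different centrifuge isn't set to rpm instead of g.

Try a few washes on spare fixed N2 before committing all three lines. If they still stick, add 0.1 to 0.5% BSA and transfer with a glass pipette rinsed in the same buffer.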